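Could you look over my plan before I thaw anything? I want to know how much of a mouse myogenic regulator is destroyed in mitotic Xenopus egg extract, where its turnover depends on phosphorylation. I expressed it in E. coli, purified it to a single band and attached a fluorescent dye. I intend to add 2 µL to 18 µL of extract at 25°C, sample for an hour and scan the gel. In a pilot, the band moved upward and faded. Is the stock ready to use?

Yes, add it directly. Extra preparation matters when a substrate comes from reticulocyte lysate, whose kinases can phosphorylate it during translation and hasten its conversion in extract to a hyperphosphorylated form that escapes destruction. That calls for comparing untreated material with a portion treated with phosphatase beads. Your protein was purified from E. coli and never met those kinases, so run the assay as planned. Include interphase and proteasome-inhibited controls, sum all forms of the protein in each lane, and divide by the sum at time zero. Report both the rate and the final level.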